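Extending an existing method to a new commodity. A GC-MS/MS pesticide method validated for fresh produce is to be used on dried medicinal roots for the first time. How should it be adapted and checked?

Keep the instrument method, adapt the preparation and validate roots as a new commodity group. For QuEChERS, soak 2 g of finely milled root in 10 mL water for 30 minutes, then extract with 10 mL acetonitrile and citrate salts. Start cleanup with 150 mg magnesium sulfate, 50 mg PSA and 50 mg C18 per mL. The smaller portion costs about fivefold in sensitivity, so check reporting limits.

Use matrix-matched calibration even with analyte protectants, since against solvent standards some pesticides can still read high and others, such as paraoxon-methyl, low. Run blanks plus five spikes each at the reporting limit and ten times that. Aim for 70 to 120% recovery, RSDs within 20% and ion ratios within 30% of standards. Spiking a final extract separates matrix effects from preparation losses.

Roots vary widely, so verify each new species, using standard addition where no blank exists.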